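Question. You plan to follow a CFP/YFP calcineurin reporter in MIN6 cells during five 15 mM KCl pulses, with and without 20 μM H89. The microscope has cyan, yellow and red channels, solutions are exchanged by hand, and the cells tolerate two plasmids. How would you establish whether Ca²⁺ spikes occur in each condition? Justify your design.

Model answer. The treatment may change the size of the events whose existence is in question. A detector chosen to suit full-sized events can lose diminished ones entirely, so success in the control does not validate it for the treated sample.

The free red channel invites the use of RCaMP. Used alone, however, it could suggest that H89 abolishes spikes and that calcineurin is activated without them. In this system RCaMP can remain flat under H89 although spikes persist, probably because of low affinity. For illustration, with a Hill coefficient of 2, a rise from 50 to 150 nM spans about 2% of the range of an early RCaMP (Kd near 1 μM), but 40% of that of YC-Nano50 (about 50 nM).

I would therefore prepare two sets of sister dishes. One expresses the calcineurin reporter and RCaMP. The other expresses YC-Nano50 and RCaMP, without the reporter, whose colours would clash. Both receive identical pulses with and without H89, added beforehand and replaced at each washout.

I would normalise RCaMP intensity and the background-subtracted YC-Nano50 ratio to baseline, and confirm that both follow every control pulse. Spikes are then scored from YC-Nano50 as reversible, pulse-locked rises exceeding buffer-only exchanges. If only YC-Nano50 responds, I would report persisting spikes, measured in parallel cells, without claiming that their amplitude is unchanged.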